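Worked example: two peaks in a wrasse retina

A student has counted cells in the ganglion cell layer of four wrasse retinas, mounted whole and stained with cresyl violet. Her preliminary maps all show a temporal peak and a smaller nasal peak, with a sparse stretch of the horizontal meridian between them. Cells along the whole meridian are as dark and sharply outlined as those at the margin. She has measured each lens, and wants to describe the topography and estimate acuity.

A broken band along the meridian is suspect when the tissue there is faint. Thick vitreous can cling to that region and weaken the stain, so that cells are missed and a continuous streak looks like separate, low peaks. Here, however, the meridian is stained as well as the margin. The gap contains clearly visible, widely spaced cells, and it recurs in every retina. The student should accept both peaks and complete the usual analysis.

1. Lay a regular grid over each retina to give about 200 counting sites. Divide each count by the area of the counting frame to obtain cells/mm², and aim for a coefficient of error below 0.1.

2. Resample the peaks at half the grid size, since a coarse grid can step over a narrow maximum.

3. Include displaced amacrine cells if they cannot be distinguished from ganglion cells, and state this. In reef fish they lie mainly outside the specialised regions, so subtracting a fixed proportion everywhere would tend to understate the peaks.

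4. Draw the density contours and take the highest density as D.

5. Multiply the lens radius in millimetres by 2.55 to obtain the focal length f. Calculate a = arctan(1/f) in degrees, which is the angle subtended by one millimetre of retina.

6. Calculate acuity as √D/(2a) cycles/degree.

7. Compare the result with any cone map and with related species, allowing for body size. Shallow reef fish typically have anatomical acuities of 4–27 cycles/degree, and behavioural values are usually lower than anatomical ones.

She can then report two areas of high density, with acuity calculated from the temporal one. There is no reason to repeat the dissections.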